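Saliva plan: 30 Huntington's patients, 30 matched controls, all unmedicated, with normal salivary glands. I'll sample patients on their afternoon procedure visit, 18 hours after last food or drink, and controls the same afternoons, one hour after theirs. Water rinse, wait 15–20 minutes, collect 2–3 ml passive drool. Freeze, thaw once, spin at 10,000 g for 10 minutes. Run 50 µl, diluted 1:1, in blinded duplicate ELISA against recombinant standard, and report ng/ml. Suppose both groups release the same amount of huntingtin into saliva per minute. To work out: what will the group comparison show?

We begin with the same amount of huntingtin entering each mouth per minute. It is carried in whatever fluid arrives during that minute, so the concentration we collect is the release rate divided by the salivary flow rate.

Now we compare the fluid. Patients have had no food or drink for 18 hours, while controls ate or drank an hour ago. Fluid deprivation lowers unstimulated flow even in healthy glands, and a rinse followed by a short wait does not replace body water. How much would it take to matter? As a rough illustration, if flow falls from 0.4 to 0.2–0.3 ml per minute, concentration rises about 1.3-fold to twofold. The exact size is uncertain, but a substantial fall is plausible after so long without drinking, and it affects only the patient group.

Does collecting a fixed volume rescue us? Patients simply take longer to reach 2–3 ml, so their tubes hold more minutes' worth of huntingtin. Freezing releases some protein from cells, and the spin leaves some in the pellet, but similar fractional recovery preserves the ratio. So does the 1:1 dilution, and the ELISA then reports the higher concentration.

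We should therefore expect patients to read higher in ng/ml despite identical release, with hydration masquerading as a disease effect. We should sample both groups under the same food and water schedule, preferably away from the procedure day. We should also time and weigh each collection, then multiply concentration by flow to report ng per minute. Total protein is a useful cross-check, but it cannot replace matching the conditions.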